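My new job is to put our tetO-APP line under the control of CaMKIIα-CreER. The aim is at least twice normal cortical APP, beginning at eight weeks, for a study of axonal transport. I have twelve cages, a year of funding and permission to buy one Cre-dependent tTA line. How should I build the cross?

I'm picking a connector for two fixed parts, and my instinct is to buy the most powerful one. But power is measured with particular partners. With different ones, any step in a cascade might stall and leave no product, so I need evidence from the nearest complete cascade.

Shopping by promoter and reporter efficiency would lead me to ztTA. Yet with neuronal CreER and tetO-APP, it can give no detectable cortical transgene, which would waste most of my year. The evidence is thin and the cause unknown, so I couldn't have reasoned that out from the construct.

I'll buy ROSA-LNL-tTA, which gives two to three times endogenous APP in such crosses, and still allow for getting nothing. The first litters will provide about four mice per group: nontransgenic, responder only, converter plus responder, and treated and untreated triples. I'll harvest two weeks after induction, check 6E10 against a positive lysate and quantify with Y188 before filling the cages.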